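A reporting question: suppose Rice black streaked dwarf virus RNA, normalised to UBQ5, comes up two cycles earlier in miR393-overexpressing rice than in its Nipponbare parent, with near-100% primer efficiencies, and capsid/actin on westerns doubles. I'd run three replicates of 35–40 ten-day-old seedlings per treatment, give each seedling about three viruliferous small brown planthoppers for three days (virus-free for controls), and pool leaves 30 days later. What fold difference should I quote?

Let's start with the arithmetic. At near-100% efficiency each cycle is a doubling, so a normalised shift of two cycles gives us fourfold. At 95% efficiency we would get about 3.8, which changes nothing important.

Now suppose that number misled us while the controls looked fine. Working backwards, we first reach normalisation. Infection or altered auxin signalling could lower UBQ5, and virus-free plants wouldn't reveal a change specific to infected overexpressors. But UBQ5 would have to fall fourfold to create the whole result, which would show in its raw Ct at equal RNA input. Capsid also rises against a different reference, so this is unlikely. The twofold protein increase is no contradiction, because RNA and capsid need not accumulate in proportion and westerns are only semi-quantitative.

Further back, we reach pooling and inoculation, which the mock controls can't check. A pool blends the fraction of plants infected with the amount of virus in each, so more successful transmission to the overexpressor could look like more virus per plant. For that alone to give fourfold, no more than a quarter of the Nipponbare seedlings could be infected, even if every overexpressor were. With about three viruliferous insects feeding for three days on each young seedling of a susceptible variety, that seems unlikely, and 35–40 plants per replicate smooth out chance differences in exposure. Incidence could contribute part of the difference, but the pooled measurement would still be correct. We would need to test individual plants only to make a claim about load per infected plant.

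So we quote about fourfold more viral RNA, normalised to UBQ5, in pooled leaves of inoculated miR393 overexpressors than in inoculated Nipponbare at 30 days. We report the roughly twofold increase in capsid relative to actin separately, as supporting evidence.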